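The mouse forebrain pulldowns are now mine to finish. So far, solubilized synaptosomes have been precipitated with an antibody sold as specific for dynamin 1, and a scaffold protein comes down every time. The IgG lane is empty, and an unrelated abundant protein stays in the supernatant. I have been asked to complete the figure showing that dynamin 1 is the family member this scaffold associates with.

Forebrain also contains dynamin 3, and nobody has looked for it on these beads. Even an antibody that distinguishes denatured dynamins could capture both in native extract, bringing along either one's partners.

I will add a selective dynamin 3 blot across input, IgG and IP, then run matched pulldowns from dynamin 1 knockout and littermate tissue. Should dynamin 3 and the scaffold still exceed IgG without dynamin 1, I cannot name the isoform. Should both vanish despite remaining in the input, I can say that scaffold recovery requires dynamin 1.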